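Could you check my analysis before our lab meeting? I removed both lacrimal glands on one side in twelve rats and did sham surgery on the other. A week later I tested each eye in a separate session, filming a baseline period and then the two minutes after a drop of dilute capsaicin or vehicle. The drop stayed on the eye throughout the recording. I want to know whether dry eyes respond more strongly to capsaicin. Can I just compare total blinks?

A blink count can mix two responses when the stimulus is both applied and withdrawn within the counting period. This matters with a corneal filament: a week after gland removal, rats may blink less under pressure but often on release, so the total can falsely suggest heightened touch sensitivity. Your drop stays in place for the whole recording. There is no release event to separate, and total blinks are the right measure.

Have someone unaware of treatment count closures over the same two minutes in every video. Convert the counts to blinks per minute and subtract that session's baseline rate, since dry eyes blink more at rest. For each eye, subtract the vehicle response from the capsaicin response. Then compare dry and sham eyes within rats using a paired analysis, and report the mean difference with its confidence interval alongside the raw rates.

A larger increase in the dry eyes would support greater responsiveness to capsaicin. Keep the conclusion to that stimulus, because chemical and mechanical responses can change in opposite directions.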